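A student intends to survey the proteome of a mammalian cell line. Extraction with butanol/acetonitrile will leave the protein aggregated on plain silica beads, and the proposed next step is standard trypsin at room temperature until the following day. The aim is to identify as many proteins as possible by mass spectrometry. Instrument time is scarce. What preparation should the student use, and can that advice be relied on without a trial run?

Question 1. Which digest suits this aim?

The rapid protocol does, giving about 25–30% more proteins than the proposed one. Beads with 100 µg of protein go into 100 µL of the enzyme supplier's buffer with 5 mM TCEP and 20 mM chloroacetamide. Add heat-stable rapid trypsin at 1:25 and shake for 60 minutes at 60 °C and 1,000 rpm. Acidify the recovered supernatant with 50 µL of 2.5% trifluoroacetic acid, then desalt.

Question 2. Why might the overnight digest appear superior?

It leaves fewer missed cleavages. Undetected proteins never affect that score, so protein and peptide identifications and sequence coverage take priority.

Question 3. Which parts need no trial?

The complete recipe and the ranking criteria can be used directly here. The exact gain is less certain, since it comes from one cell line. Tissue, plasma, carboxylate beads or a 37 °C overnight alternative would call for a replicate comparison at equal protein input. None of those applies, so the student should go ahead with the rapid protocol.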